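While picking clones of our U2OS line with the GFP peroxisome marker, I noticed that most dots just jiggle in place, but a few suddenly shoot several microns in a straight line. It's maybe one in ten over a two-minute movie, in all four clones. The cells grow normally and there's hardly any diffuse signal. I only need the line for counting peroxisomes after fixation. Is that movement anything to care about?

No, that's normal peroxisome behavior. Most jiggle locally, while a minority make fast, straight runs along microtubules, pulled by kinesin and dynein. One in ten over two minutes is about what you'd expect, and it won't affect counts after fixation.

With normal growth and little diffuse GFP, any of the four clones should do. Pick one with moderate, even expression, fix in 4% formaldehyde for 10 to 15 minutes, and count from z-stacks using the same threshold settings throughout.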